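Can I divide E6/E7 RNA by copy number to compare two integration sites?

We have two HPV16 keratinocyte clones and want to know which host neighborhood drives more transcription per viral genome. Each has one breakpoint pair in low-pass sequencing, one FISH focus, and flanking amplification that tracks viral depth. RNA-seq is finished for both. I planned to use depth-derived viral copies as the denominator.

That denominator could reverse your ranking. Either clone may also carry a virus-only tandem array, which none of those observations excludes. Look for one by fiber-FISH with separate viral and flanking colors, scoring all viral fibers. Then run a virus-probed Southern after cutting once within HPV. Total copies × the junction bands' proportion of signal estimates the mapped alternating array's size, which is the denominator you need. Check the numerator too, by comparing fusion transcripts with total E6/E7 RNA to see whether that site explains the expression.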